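Calibrated filaments are meant to tell us how much force makes an animal withdraw. A set ending at 15 g serves for rat paws. Try it on the chin of a feeding rat, though, and you'll often get nothing, although a stronger filament would work.

Biochemists face something similar when they measure a proteasome subunit's contribution by inhibiting it. A dose just sufficient for one proteasome subtype only partly blocks another, and some of the contribution goes uncounted. Each test takes its strength from the easier target.

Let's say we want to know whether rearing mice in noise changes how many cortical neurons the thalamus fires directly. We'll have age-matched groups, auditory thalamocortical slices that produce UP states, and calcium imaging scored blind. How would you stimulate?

If you let the most easily triggered event set the strength, you'll again overlook whatever needs more. Here that event seems to be the UP state, a network burst, while direct spiking corresponds to the chin. The evidence is slim, but bursts often come at lower currents than short-latency spikes. Dial them away, and both groups could look nearly empty, concealing a real difference.

Nor can you just dial up, since bursts would swamp the count. Find a current that dependably evokes them in normal ACSF, checking it in each slice and matching it between groups, since rearing could itself shift the burst threshold. Then suppress them with 4 mM calcium and 4.2 mM magnesium, leaving out phosphate and sulfate. Check in both groups that bursts are abolished and the early field potential is preserved, and do your counting in that solution, at that current.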